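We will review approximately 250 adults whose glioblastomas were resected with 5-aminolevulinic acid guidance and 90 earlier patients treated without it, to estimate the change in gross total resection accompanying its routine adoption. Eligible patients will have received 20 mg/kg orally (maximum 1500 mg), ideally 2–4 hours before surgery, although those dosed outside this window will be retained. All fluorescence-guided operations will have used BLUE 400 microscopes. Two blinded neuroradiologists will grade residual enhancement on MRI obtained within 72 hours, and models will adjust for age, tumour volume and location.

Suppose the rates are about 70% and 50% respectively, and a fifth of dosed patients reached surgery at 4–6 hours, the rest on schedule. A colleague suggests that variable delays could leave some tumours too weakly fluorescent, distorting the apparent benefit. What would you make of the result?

Your colleague's concern depends on whether fluorescence has faded by the time those patients reach surgery. After oral dosing, 5-aminolevulinic acid leaves the plasma quickly, but the fluorescent product, protoporphyrin IX, accumulates in tumour over several hours. It peaks at roughly 6–8 hours and remains useful for some hours beyond that. Patients starting at 4–6 hours will therefore mostly have their margins resected around the peak. Weak signal would be more plausible with very early surgery or much longer delays, and you have neither.

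The numbers also limit the possible effect. Even if the 50 or so delayed patients gained nothing and had a 50% rate, the on-time rate would be 75%, so the benefit would have been diluted from 25 to 20 percentage points. That extreme is biologically unlikely and would understate the benefit. Besides, ordinary delays are part of routine adoption, so retaining those patients is right for your question.

The historical comparison deserves more weight. Changes in navigation, mapping, surgical experience or selection for resection could contribute to the difference, and adjusting for age, volume and location will not fully remove them. Gradual improvement could plausibly add a few points, but explaining all 20 would probably take a substantial concurrent change, such as introducing intraoperative MRI. Nothing you describe suggests one, and plotting rates by year would help show whether there was a step at adoption.

I would take the result as it stands: adoption was accompanied by a rise in gross total resection of about 20 percentage points, with a rough unadjusted 95% confidence interval of 8–32 points, and fluorescence guidance is the likeliest main contributor. The 4–6 hour delays are very unlikely to have distorted it. Keep those patients in the primary analysis, give the timing distribution, and report the adjusted estimate as an association with adoption.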